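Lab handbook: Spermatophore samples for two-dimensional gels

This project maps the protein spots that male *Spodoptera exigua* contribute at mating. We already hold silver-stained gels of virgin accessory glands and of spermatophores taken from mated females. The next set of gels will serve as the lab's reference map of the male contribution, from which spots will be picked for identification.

1. Separate virgin pairs gently five minutes after coupling, because spermatophores formed inside females can carry female proteins despite rinsing.
2. Keep each male alive, because he will finish the spermatophore alone.
3. Collect it once complete. Timing is not established, so learn it from a few practice pairs.
4. Freeze promptly and extract with protease inhibitors, because cleavage occurs even externally, apparently through his own enzymes.
5. Compare the map with gels of natural spermatophores and both sexes' virgin tracts, because purity and equivalence remain unverified.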